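A hasty reader might decide that methanol doesn't control a yeast's methanol-inducible promoter, since colonies strongly secreting its product can stain equally without it. Probably a trickle of uninduced protein accumulates and saturates the stain.

Likewise, a receptor that binds a glycoprotein after sugar-destroying periodate treatment seems not to need sugar. Yet some sugars survive, possibly better exposed. The mechanisms differ, but both readings mistake "reduced" for "absent".

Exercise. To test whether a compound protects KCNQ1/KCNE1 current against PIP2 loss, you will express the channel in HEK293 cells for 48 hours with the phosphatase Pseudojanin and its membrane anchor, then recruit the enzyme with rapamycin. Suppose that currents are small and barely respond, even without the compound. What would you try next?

Solution. This plan also relies on an unverified zero, where leftover activity can have large consequences. Unrecruited enzyme corresponds to the uninduced promoter or surviving sugars, and the very PIP2-sensitive channel to the stain. The current you hoped to protect may already be gone.

Pseudojanin works before rapamycin arrives, and with its anchor can nearly silence this channel. Not every laboratory finds this, so check before interpreting any after/before ratio. Compare uninduced current density against phosphatase-dead Pseudojanin plus anchor, using 10–25 fluorescent cells per group, however small their currents. If little current remains, consider a voltage-sensitive phosphatase, or try briefer expression and repeat the comparison.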